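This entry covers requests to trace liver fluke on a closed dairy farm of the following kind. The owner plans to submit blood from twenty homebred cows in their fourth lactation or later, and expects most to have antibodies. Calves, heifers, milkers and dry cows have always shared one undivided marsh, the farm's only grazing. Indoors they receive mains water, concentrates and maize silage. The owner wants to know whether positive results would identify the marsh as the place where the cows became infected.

1. Record the marsh as the lifetime grazing of every sampled cow, because that fact settles the location. Tracing goes wrong when old cows have used different land as heifers or while dry. They can stay positive for years, probably because untreated flukes live on, and their present field then gets blamed for an infection acquired elsewhere. On this farm, an infection picked up as a heifer and one picked up last autumn lead to the same marsh. There is no need to follow negative cows through a season to choose between fields.

2. Collect clotted blood from the twenty cows, preferably about four weeks after housing. The interval gives antibodies from late-season infections time to appear.

3. Label each tube with the ear tag and note any flukicide treatments. Antibodies can outlast a successful dose, so the vet will need those dates when deciding whom to treat.

4. Separate the serum and run the fluke antibody ELISA with positive and negative controls. Apply the kit's cut-off and repeat borderline samples, so that the conclusion rests on clear results.

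5. Report the number positive out of the number tested, and state the ages sampled. The proportion describes these older cows, since they were not drawn at random from the herd.

6. Offer faecal antigen testing or egg detection if the vet wants to know which untreated cows carry live flukes. Leave the date of infection out of the report, since none of these tests supplies it and the owner's question does not require it.

7. If the cows are positive as expected, name the marsh as the place of infection. Advise the owner to plan control for that land and for all the age groups that share it.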